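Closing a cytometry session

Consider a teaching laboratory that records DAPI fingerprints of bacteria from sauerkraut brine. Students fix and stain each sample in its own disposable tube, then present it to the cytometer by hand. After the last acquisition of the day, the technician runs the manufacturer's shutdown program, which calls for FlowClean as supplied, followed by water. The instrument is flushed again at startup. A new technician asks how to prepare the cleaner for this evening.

Use the FlowClean undiluted and follow the shutdown program as written. Dilution to 1% matters when an automated sampler washes its shared staining chamber between samples with only two rinses afterwards. There, stronger cleaner can distort DAPI fingerprints, probably by remaining with the next cells as they incubate. In this laboratory, incubation takes place in fresh tubes that never meet the cleaner, and cleaning comes after all measurements. This is routine instrument maintenance, for which the manufacturer's stated strength is the right one.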